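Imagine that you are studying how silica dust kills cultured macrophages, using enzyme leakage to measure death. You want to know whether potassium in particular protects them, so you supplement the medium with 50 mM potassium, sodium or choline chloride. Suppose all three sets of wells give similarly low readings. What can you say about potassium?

You can say little yet, because weak and strong inhibitors look alike near their ceiling. When amoebae kill human cells, these control salts themselves protect, and sodium can nearly match the more potent potassium at 50 mM. For silica, that is only a possibility, so test each salt at 12.5 and 50 mM against no addition. If a control protects, titrate everything, including potassium sulfate matched for potassium. Conclude that protection is selective only if both potassium salts halve killing at similar concentrations, clearly below those the controls require.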